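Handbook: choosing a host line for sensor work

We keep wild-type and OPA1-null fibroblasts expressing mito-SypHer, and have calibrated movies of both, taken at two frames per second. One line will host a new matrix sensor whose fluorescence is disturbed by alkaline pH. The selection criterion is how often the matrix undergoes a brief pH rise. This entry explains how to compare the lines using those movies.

1. Confirm what the count must represent. Flash counts mislead when they stand in for depolarizations, because a knockout can keep depolarizing with almost no pH response. That question requires simultaneous TMRM recording. Here the pH rise is itself the quantity of interest, so ordinary flash counting is right.

2. Check that SypHer has enough signal and range in both lines, since a dim or saturated probe would hide real rises.

3. Count transient increases above baseline noise, using the same rule throughout to keep the comparison fair. Score a region that brightens synchronously once, and reject focus shifts, which can imitate flashes.

4. Divide each cell's count by the minutes recorded. Keep cells with no flashes, because dropping them inflates the rate.

5. Compare healthy cultures from at least three experiments, so that one unusual day does not decide the choice. Reports on flashes differ between laboratories, so check that your ranking repeats.

6. Choose the line with fewer rises, and label the result as matrix pH flash frequency, since that is what you measured.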